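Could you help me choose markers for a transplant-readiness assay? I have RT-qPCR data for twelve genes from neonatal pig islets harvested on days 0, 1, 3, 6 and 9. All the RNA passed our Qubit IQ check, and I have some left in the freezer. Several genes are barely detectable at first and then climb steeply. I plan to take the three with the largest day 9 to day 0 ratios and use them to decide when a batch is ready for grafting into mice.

Ranking those ratios could select the transcripts most sensitive to degradation and label them maturity markers. RNA from days 0 and 1 often has an RNA integrity number (RIN) of only 2 or 3, probably because of lingering acinar cells. It can amplify poorly while its IQ looks respectable. Transcripts decay unequally, so normalization may leave the bias in place.

Before choosing markers, put the frozen aliquots through a TapeStation. Treat RIN of at least 7 as good, 5 to 7 cautiously, and anything lower as poor. Plot raw reference-gene Ct against RIN at equal input to see where amplification starts slipping. A delay of d cycles means (1 + E)^d times less usable template, with E the fractional primer efficiency.

Then rank the genes again using only samples of adequate, comparable integrity. If both early harvests fail, use day 9 over day 3. Report RIN by day and every exclusion.

The case against IQ rests on little data, so add your scores to that plot to see whether they flag your worst extracts.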